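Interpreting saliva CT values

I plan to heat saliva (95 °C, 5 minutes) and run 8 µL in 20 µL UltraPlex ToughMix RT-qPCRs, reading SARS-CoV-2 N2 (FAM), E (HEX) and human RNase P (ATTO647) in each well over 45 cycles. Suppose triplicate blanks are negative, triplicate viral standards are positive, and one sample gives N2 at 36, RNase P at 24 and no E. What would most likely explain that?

An N2 value of 36 suggests to me roughly a few to a few tens of copies in the well. At that level, sampling variation and a modest difference in assay sensitivity can easily leave one viral target detected and the other absent. RNase P at 24 shows ample human material and argues against gross inhibition, although it can come from DNA and doesn't prove that the RNA survived well.

If I misread this sample despite good controls, what would they have missed? Standards without human material wouldn't reveal competition from RNase P, which amplifies about 12 cycles ahead of N2 here. But to disguise a substantial viral load, competition or saliva inhibitors would have to delay N2 by many cycles and abolish E altogether. Each target has its own primers, the mix is designed for multiplexing and inhibitor tolerance, and 24 is an ordinary RNase P value for saliva. A delay of roughly a cycle or two is plausible, and it would only eliminate E if E were already marginal.

The other thing three clean blanks can't exclude is a sporadic N2 contaminant or late artefact in this one well. They do count against widespread contamination or routine primer-derived signal, and bleed-through from ATTO647 into the distant FAM channel is implausible. Given a proper sigmoidal curve, I would rank a false signal below real template, unless infection is very rare in those tested or N2 amplicons are handled nearby.

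The likeliest explanation is therefore a small amount of SARS-CoV-2 RNA near the detection limit, picked up by N2 while E dropped out. I would record it as presumptive positive or inconclusive under the assay's calling rule and retest, ideally also collecting fresh saliva in a day or two, since one value can't distinguish early infection from residual shedding.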